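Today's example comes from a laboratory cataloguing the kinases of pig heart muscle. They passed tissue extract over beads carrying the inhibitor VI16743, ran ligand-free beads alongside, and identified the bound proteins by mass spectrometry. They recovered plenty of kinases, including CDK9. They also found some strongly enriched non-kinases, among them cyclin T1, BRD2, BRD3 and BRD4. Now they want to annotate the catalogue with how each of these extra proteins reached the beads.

Notice that BRD2 and BRD3 came down alongside BRD4. You might explain BRD4 through its partner CDK9, but the other two lack the C-terminal motif that recruits CDK9-cyclin T. And broad-spectrum beads catch CDK9 anyway, so finding it tells you little.

What all three share is bromodomains, whose acetyl-lysine pockets can hold kinase inhibitors, even ones with no familiar acetyl-lysine mimic. Chemically diverse inhibitor beads, VI16743 among them, enrich this trio. So beside each name, write "putative direct binder, probably through its bromodomains; indirect capture not excluded."

Why only putative? For VI16743, the evidence is enrichment alone. To go further, you run three separate dose series in the heart extract: free VI16743, a BET bromodomain inhibitor, and a selective CDK9 inhibitor. The first shows only specificity, since partners leave with their targets. If a protein leaves with the BET inhibitor but stays when CDK9 is displaced, you have support for direct binding. If its curve follows CDK9 under the CDK9 inhibitor, you have support for indirect capture.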